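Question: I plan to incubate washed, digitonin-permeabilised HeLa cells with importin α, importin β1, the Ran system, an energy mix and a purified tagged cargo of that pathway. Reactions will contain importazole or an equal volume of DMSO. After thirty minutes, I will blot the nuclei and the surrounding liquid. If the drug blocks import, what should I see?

Best answer: Solvent effects are the usual worry, but your DMSO is matched.

Your design resembles one in which a treatment changes the supply of the very thing being tracked. In transfected cells, importazole can reduce total tagged protein within three hours, weakening both fractions and exaggerating the block. Not every lab sees that, so those experiments need a same-tag, non-nuclear control and a whole-lysate check.

That problem requires cells that are making and turning over the cargo. Yours is purified and pipetted in, so both reactions receive the same amount.

Expect a weaker nuclear band, though cargo stalled at the nuclear envelope can mask some of the drop, with the rest of the unimported cargo appearing in the liquid's band. That band should rise, or look level if cargo is in large excess. Run the assay as planned, and read nuclear loss as reduced import.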